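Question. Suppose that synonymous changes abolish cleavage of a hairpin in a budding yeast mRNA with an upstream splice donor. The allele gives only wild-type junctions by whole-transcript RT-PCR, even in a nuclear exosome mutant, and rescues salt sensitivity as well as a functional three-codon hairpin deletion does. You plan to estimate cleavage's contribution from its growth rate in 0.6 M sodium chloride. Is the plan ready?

Model answer. An edit is being trusted to do just one thing. New bases can spell a new signal, however, so closing one disposal route may open another. In yeast, synonymous changes can create a splice acceptor that pairs with an upstream donor, probably sending transcripts into decay and making rescue understate cleavage.

That would require new splicing, and should leave the substitution rescuing less than a deletion. Here no extra junction appears, even where unstable products are preserved, and the two alleles agree. The confound is therefore unlikely, and either allele will serve.

The plan is ready. Grow the substitution strain beside its unedited parent in the chosen salt, measure growth rates in replicate cultures, and report the difference as the contribution of cleavage at that stress.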